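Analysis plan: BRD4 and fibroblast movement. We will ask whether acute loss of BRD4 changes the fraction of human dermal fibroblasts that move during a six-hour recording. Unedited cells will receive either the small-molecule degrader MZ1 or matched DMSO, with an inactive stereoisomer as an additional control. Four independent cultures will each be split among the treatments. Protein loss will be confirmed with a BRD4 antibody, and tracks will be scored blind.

We will compare degrader with vehicle directly. That comparison can understate a protein's role when a fused degron, particularly one carrying a fluorescent protein, has already weakened the target in the control cells. These fibroblasts are unedited, so the DMSO group contains native BRD4 and there is no tag to shrink or validate.

For each culture, we will calculate 1 − I/V, where I and V are the moving fractions with degrader and DMSO. We will report the mean and confidence interval, alongside the same calculation for the inactive compound.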